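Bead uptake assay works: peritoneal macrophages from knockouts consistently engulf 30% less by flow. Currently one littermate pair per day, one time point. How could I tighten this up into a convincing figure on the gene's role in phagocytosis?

The biggest improvement is to show that the difference reflects internalisation, since ordinary flow also counts beads stuck to the surface. Use biotinylated fluorescent beads, then stain unpermeabilised cells on ice with streptavidin in another colour to mark those outside. Include an ice-only sample to measure binding, and one pretreated for 30 minutes with 5 to 10 µM cytochalasin D to block engulfment.

Next, run 15, 30, 60 and 120 minutes at about ten beads per cell, plus ratios of 2, 10 and 25 at 30 minutes. This separates slower uptake from lower capacity. Synchronise the start by spinning beads onto cold cells at 300 g for two minutes before warming. Gate on live, single, CD11b-positive, F4/80-high cells, and report both percentage positive and beads per positive cell. Check Tim4 and the proportions of large and small peritoneal macrophages too, because a different population mix could explain 30% on its own.

One littermate pair per day is a sound design. Fix the sample size from your existing variability, probably around six to eight sex-matched pairs, and analyse blind with mice as replicates and day as a block. Plot actual values with pairs joined, rather than setting every control to 100%. A particularly useful trick is to dye-label one genotype and mix both in the same well, swapping labels between runs, so that bead exposure is identical.

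To claim a role in phagocytosis generally, add a biological target such as pHrodo bacteria, IgG-opsonised particles or apoptotic thymocytes. A selective defect points towards recognition, while a shared one suggests the engulfment machinery, although pHrodo also depends on acidification.

I'd build the figure from the time course, binding controls, confocal images scored for internal beads, and a second target. Finish with rescue by re-expression, which is easier in marrow-derived macrophages if they share the defect. Otherwise, acute knockdown in wild-type peritoneal cells would support a direct role.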